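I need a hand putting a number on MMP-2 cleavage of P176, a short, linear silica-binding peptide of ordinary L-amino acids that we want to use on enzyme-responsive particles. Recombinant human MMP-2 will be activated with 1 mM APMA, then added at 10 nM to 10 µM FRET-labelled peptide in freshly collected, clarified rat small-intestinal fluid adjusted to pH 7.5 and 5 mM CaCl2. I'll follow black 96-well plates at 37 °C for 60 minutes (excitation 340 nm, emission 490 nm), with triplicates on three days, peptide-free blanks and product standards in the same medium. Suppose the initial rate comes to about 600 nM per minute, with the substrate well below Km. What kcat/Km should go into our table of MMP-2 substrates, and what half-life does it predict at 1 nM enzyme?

Well below Km, the rate equals (kcat/Km)[E][S], provided that the cleavage comes from the enzyme you added. Your 600 nM per minute at 10 µM is 0.06 per minute, or 0.001 per second. Assigning all of it to 10 nM MMP-2 would give 1 × 10⁵ M⁻¹ s⁻¹ and a half-life of about 116 minutes at 1 nM.

Spontaneous breakdown is negligible, since ordinary peptide bonds take years to hydrolyse at this pH and temperature. The medium, however, is a serious problem. Fresh small-intestinal fluid contains trypsin, chymotrypsin, elastase and other peptidases, together at roughly micromolar levels, far above your MMP-2. Clarification leaves them in solution, and pH 7.5 with calcium suits them well. A short, linear L-peptide is an easy substrate, and any cut between donor and quencher produces signal. These enzymes probably account for much or nearly all of your rate, which neither peptide-free blanks nor product standards would reveal.

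Measure the constant in a defined buffer, such as Tris, NaCl, CaCl2 and Brij-35, using active-site-titrated MMP-2 and a no-enzyme control. Separately, run peptide in intestinal fluid without added MMP-2, because rapid cleavage there could mean premature triggering of your particles in the gut.

No MMP-2 kcat/Km from this experiment should go into the table, and it supports no half-life prediction for 1 nM enzyme alone. In this fluid, the half-life would probably stay near the 12 minutes your rate implies, even without MMP-2.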